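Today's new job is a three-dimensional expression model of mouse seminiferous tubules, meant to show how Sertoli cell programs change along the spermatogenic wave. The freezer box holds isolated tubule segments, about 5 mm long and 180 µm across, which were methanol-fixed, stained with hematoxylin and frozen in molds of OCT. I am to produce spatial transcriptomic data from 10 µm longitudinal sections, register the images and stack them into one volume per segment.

Working backward, the model needs reliable registration, which needs long profiles that resemble their neighbors. How many will I get? The count is roughly (diameter − length × tan(tilt))/thickness. That makes 18 for a level segment, nine at 1° and essentially none at 2°.

I can't trust a floppy tubule to have frozen that close to level. Lining up the block face won't help, and neither will adding OCT on top, because the tubule stays where it froze. I need to re-embed it on a surface cut by the knife itself.

First I'll freeze blank OCT on the chuck and trim until I have a continuous flat face longer than the segment. I'll lock the head and draw a line across chuck and holder. If either setting shifts afterward, I lose the alignment.

Next I'll locate the tubule by its stain and cut it free while it stays cold. Old OCT on its underside would act as a wedge, so I'll remove as much as I can. I'll place it in contact with the face all the way along, letting any curved stretch soften barely enough to drop. A little chilled OCT goes over it, and I'll freeze that immediately so that the face survives.

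Then I'll draw the head back, remount on my line, let everything reach cutting temperature and approach at 10 µm. I'll collect from the first speck of tissue and keep the OCT margins from overlapping on the slide, so the sections stick. If both ends arrive within a few cuts, the tubule is level. A migrating oval would mean tilt, and scattered islands would suggest bowing.

I have no assurance that tubule RNA tolerates the transfer. Before using capture slides, I'll rehearse on extras and compare RNA integrity numbers with and without it, pooling two or three segments per extraction.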